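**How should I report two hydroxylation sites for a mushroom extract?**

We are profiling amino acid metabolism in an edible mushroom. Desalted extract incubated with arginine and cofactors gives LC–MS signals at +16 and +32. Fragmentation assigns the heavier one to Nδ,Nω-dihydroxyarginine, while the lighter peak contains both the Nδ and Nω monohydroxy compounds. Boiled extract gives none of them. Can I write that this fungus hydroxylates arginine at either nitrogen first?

**Best answer**

Let a quenched, protein-free sample stand, then measure it again to see what grows as the +32 signal shrinks. Dihydroxyarginine can revert to monohydroxyarginine by itself. If it sheds the hydroxyl that was added first, it leaves an isomer your fungus may never have made. Your boiled control cannot reveal this, since it had no dihydroxyarginine to lose.

The full procedure is as follows.

1. Collect a new time course. Quench, remove protein and inject promptly, with an identical delay for every aliquot.
2. Follow each +16 isomer through its own MS/MS fragments, verified with standards. The combined peak cannot tell you which one changes.
3. Keep the same vials at room temperature and rerun them after several hours, one day and one week. Normalize to an internal standard so that drift and evaporation do not pass for growth.
4. Identify any isomer that rises while the dihydroxy compound, D, declines. With the protein gone, that rise is nonenzymatic.
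5. Ask whether the process is fast enough to matter. Calibrate the responses, assume first-order decay and fit D(t) = D₀exp(−kt). For each isomer, f is the amount gained divided by D lost. Multiply f·k by the area under the D curve across incubation and handling. If the fresh sample holds clearly more isomer than that, suspect an additional source. This is approximate because quenching may change the decay rate.
6. Feed each monohydroxy compound to the extract and see which is converted to D. Also sample very early, since something formed from D should trail it.

The evidence for this behavior is thin and correlative, so let your own vials decide. Disappearance over a week says little about the first few hours, and direct Nω hydroxylation does exist, as in nitric oxide synthase. Claim two starting sites only if both survive these checks.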